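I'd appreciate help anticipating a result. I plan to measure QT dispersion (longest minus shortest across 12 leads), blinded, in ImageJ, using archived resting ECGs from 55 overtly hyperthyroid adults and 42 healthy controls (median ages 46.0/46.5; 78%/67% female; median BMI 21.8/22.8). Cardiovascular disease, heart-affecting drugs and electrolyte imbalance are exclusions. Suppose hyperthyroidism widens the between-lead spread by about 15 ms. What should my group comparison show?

Your groups differ a little in composition, so it is worth asking how much dispersion that could contribute. The sex imbalance is 11 percentage points. Even a generous 10 ms difference between men and women would shift the comparison by only about 1 ms. Half a year of age is negligible, and one BMI unit within the normal range should matter very little, besides being partly a consequence of the disease. Together these are far too small to create or conceal 15 ms.

The patients' faster heart rates also deserve a thought. Tachycardia shortens QT, but raw dispersion does not scale with rate in the same way. Bazett correction would inflate it by about 29% at 100 beats per minute against 8% at 70, so keep your uncorrected measure as the primary outcome. Locating the end of the T wave adds noise too, and a longest-minus-shortest measure is sensitive to one doubtful lead. At 25 mm/s, 15 ms is under 0.4 mm. With calibrated scans, a consistent endpoint rule and similar numbers of readable leads, this should mainly broaden both distributions without removing the difference in means.

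You should see mean QT dispersion about 15 ms higher in the hyperthyroid group. Assuming a rough within-group SD of 15 to 20 ms, your sample sizes give a standard error of 3 to 4 ms and a 95% interval of approximately 7 to 23 ms at the noisier end. That should be clearly significant, typically around p = 0.001 or smaller, although individual patients and controls will overlap considerably.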